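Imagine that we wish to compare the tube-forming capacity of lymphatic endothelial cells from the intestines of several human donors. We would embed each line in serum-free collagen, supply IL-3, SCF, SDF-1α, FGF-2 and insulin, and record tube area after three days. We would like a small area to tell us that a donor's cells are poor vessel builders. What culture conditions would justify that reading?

A tube-area value arises when cells connect, open lumens and keep them until fixation. It therefore reflects both what the cells can do and what the medium permits. To read it as capacity, we need a medium that permits tubes.

For human dermal lymphatic cells, the five factors alone give mostly cords, which appear to fall apart. Adding 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed gives branched, hollow networks within three days.

The assumed step is that intestinal cells behave like dermal ones. If so, the planned medium could make every donor look deficient, which is reason to check first.

Cast 2 million cells/mL in 2.5 mg/mL collagen I, let it set for 30 minutes, and immediately feed the five factors with or without the drugs. Renew each medium at 48 hours and fix at 72. Measure area at preset positions and verify lumens in CD31-stained confocal cross-sections.

We should run this pilot first, and rank donors only in a medium that yields confirmed lumens.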